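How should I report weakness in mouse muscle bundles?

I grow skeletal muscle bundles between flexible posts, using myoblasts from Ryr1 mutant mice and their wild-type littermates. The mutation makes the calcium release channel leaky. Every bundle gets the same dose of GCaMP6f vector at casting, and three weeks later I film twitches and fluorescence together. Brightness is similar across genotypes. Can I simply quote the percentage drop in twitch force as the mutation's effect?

Best answer: Your forces come from muscle that matured for three weeks with an added calcium buffer, because GCaMP binds the ion it reports. That could protect leaky mutant cells while weakening healthy ones, even at equal brightness.

Grow untransduced, empty-vector and GCaMP bundles of both genotypes. Divide mean mutant force by mean wild-type force in each condition, and quote one minus the untransduced ratio. A higher ratio with GCaMP than with empty vector indicates hidden weakness. The evidence comes from limited cardiac work, so let this comparison decide for skeletal muscle.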